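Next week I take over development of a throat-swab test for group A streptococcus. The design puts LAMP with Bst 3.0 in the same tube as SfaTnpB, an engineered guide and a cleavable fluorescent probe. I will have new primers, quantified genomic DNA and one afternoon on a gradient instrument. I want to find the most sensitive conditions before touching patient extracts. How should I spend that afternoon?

Above all, I'll put the gradient around 46–48 °C and use a diluted mix with a third of the normal primer share. That is where this pair detects best. A routine full-strength run at 54–65 °C would spend my afternoon making DNA with no fluorescence, even though SfaTnpB by itself copes with about 55 °C. The primers and polymerase, taken together, inhibit it.

Each 35 μl gets 1.2 μl primer mix and 1 μl Bst 3.0, with nuclease, guide and probe at 250, 750 and 250 nM. I'll run DNA dilutions and blanks for 40 minutes, then finish with 5 minutes at 80 °C. I expect a limit of a few copies per microlitre. I can skip the gel, as strong signal needn't come with a ladder.

The optimum could sit lower, so 44 °C gets its own tubes. If those repeatedly detect a lower input while their blanks stay dark, I'll change my mind and adopt 44 °C. Otherwise, patient extracts will run at 48 °C in the lean mix.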